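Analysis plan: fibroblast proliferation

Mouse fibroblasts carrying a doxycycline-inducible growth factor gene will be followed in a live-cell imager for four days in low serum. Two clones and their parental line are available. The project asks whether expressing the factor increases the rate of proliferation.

The main test will compare each clone's growth rate with that of identically treated parental cells at every doxycycline concentration, zero included. Tet promoters can leak, and traces of a growth factor may already stimulate division, so comparing a clone with and without doxycycline could conceal a real effect. We will run three independent platings, block by plating and adjust for multiple contrasts. Faster growth without drug will be attributed to basal expression only if it appears in both clones and RT-qPCR shows transcript above the parental level.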